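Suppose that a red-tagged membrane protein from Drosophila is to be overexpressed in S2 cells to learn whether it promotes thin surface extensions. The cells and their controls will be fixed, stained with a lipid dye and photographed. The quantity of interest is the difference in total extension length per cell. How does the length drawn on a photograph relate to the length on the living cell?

An extension must survive preparation and then be visible. Let L be the living length, s the fraction surviving fixation, and c the fraction of surviving length that the label reveals. The recorded length is c × s × L, so the recorded difference between expressing cells (1) and controls (0) is

D = c₁s₁L₁ − c₀s₀L₀.

Identical handling does not guarantee equal fractions, or fractions near one. In fixed cells overexpressing M6a, DiI-C18 reveals only part of the induced tubules that the protein's tag shows. If the fly protein's extensions behave similarly, c₁ will be low and D could conceal real growth. That possibility calls for a check.

To deal with c, trace the protein's own tag. Give the controls a similarly tagged membrane protein that induces no extensions, and match expression and surface delivery. Apply a common counting threshold, for example 5 µm.

If a shared dye is necessary, NBD-C6-sphingomyelin is worth trying because it reaches M6a tubule tips, although that does not establish its accuracy. Fix for 30–60 minutes in 4% paraformaldehyde, then stain for 1–3 hours at room temperature with 5 µM dye in PBS. Add antibodies only after fixing. Trace the channels independently, and give up the dye if it overlooks tagged extensions or ends.

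Now notice that s cancels when fixed dye length is divided by fixed tag length. Agreement between channels therefore says nothing about survival. The loss can be large: in a cell line overexpressing another membrane protein, 4% paraformaldehyde removes roughly half the filopodia.

Estimating s requires the living cell. Image the tag in about 5–10 cells per group, exposing for fine extensions, then process and re-image them. Fixed tag length divided by live tag length estimates s. If length or count falls in either group beyond repeat-tracing error and normal frame-to-frame change, obtain D from fast, gentle live imaging of both groups. Otherwise, calculate it from the fixed tag tracings.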